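How can a weakened protein pass the same test as a healthy one? Cell biologists assess attachment to membrane patches called rafts by adding cold detergent. Even loosely attached proteins stay put, and the difference emerges only with moderate warming. A sufficiently gentle test cannot distinguish barely adequate from excellent.

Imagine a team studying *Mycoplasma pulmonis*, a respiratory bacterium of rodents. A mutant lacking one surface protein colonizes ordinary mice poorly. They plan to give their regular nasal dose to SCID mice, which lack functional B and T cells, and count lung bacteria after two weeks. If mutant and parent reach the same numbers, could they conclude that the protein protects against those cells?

They would have made the test gentler without making the input smaller. The defenceless mouse and full dose together resemble the cold detergent, and a bacterium with a poor grip might pass anyway. Its protein would then be mislabelled as a shield against adaptive immunity.

The Lyme disease bacterium gives grounds for suspicion. A mutant can equal its parent in SCID mice yet fall far behind at a tenth of the dose, probably because larger inocula let both approach a population limit. Whether this mycoplasma does likewise needs checking.

The team should treat equality at one dose as undecided, and compare both strains in SCID mice at the regular dose and at least tenfold below it, ensuring that the parent still infects reliably. A gap, confirmed in fresh animals and closed by restoring the gene, would show that the protein has a job independent of adaptive immunity.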